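To record from touch-sensing Merkel cells, physiologists switch on a calcium indicator with the driver Atoh1-CreERT2. It is selective in mouse skin, but in the mouth it can label mostly other cells, whose own pressure responses are then ascribed to Merkel cells. Selectivity depends on what else is present, and may not survive a change of setting.

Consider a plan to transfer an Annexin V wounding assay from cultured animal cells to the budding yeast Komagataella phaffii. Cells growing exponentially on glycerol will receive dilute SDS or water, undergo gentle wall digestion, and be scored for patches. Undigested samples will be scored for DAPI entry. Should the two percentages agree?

This probe is also entering unfamiliar territory, with wounds as its Merkel cells and bud scars as possible bystanders. In untreated Saccharomyces cerevisiae, scars expose phosphatidylserine. If they do so here, patch counts will exaggerate injury, and even the water control will look damaged.

The analogy says nothing about DAPI. It is a separate finding that S. cerevisiae wounds admit little dye, apparently because calcium-dependent repair closes them quickly. We should therefore suspect that the two percentages will err in opposite directions.

To find out, counterstain with Calcofluor white and image whole cells. Control patches should fall mainly on chitin rings, the scars, and added patches on chitin spots, the wounds. Count cells with a patch outside rings, taking care to retain the spots. Then run the DAPI test for 15 minutes with and without 20 mM EGTA. Uptake that is high only when SDS and EGTA are combined would support wounding followed by resealing.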